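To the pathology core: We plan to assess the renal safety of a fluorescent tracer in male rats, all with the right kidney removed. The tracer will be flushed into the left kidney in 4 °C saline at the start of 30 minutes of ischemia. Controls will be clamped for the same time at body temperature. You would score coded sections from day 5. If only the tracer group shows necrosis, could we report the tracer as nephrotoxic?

Reply: Compensation by the opposite kidney often muddies these experiments, but your nephrectomy rules it out.

Look instead at the vehicle, which only one group receives, and in enough volume to replace the organ's normal contents. A liquid that is harmless when diluted in the circulation may be damaging when it is all that oxygen-deprived cells have around them. Its harm then passes for that of the substance dissolved in it.

Your treated kidneys will sit in unbuffered saline while their sodium pumps fail, which probably encourages swelling, and your controls will sit in blood. The comparison is tilted against the tracer, and you might abandon a safe compound.

So no, you couldn't. Cold saline alone can leave necrosis on day 5, when the mild injury from 30 minutes of warm clamping has largely resolved. That is just the pattern you would be calling toxicity. Not all labs see it, so check with a vehicle-only group, matched for volume, temperature, vessel repair and ischemia time. If the tracer is compatible, deliver it in a preservation solution such as histidine-tryptophan-ketoglutarate at 4 °C, which injures less than saline. Moving the saline to 15 °C is unlikely to help. Keep your clamp-only rats, send us day 3 as well as day 5 tissue, and judge the tracer against its own vehicle.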